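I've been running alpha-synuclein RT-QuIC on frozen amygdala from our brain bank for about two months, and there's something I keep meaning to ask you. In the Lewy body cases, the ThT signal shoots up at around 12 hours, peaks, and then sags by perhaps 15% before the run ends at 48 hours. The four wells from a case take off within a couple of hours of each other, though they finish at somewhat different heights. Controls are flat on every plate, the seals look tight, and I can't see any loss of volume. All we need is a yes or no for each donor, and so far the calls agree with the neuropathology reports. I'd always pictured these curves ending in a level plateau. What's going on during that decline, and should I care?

That sag is common in RT-QuIC, and for a yes or no call you needn't worry about it.

By the peak, most of the available substrate has become fibrils, so little new signal is being made. Continued shaking probably then drives those fibrils into clumps, which bury some ThT binding sites, scatter light and move in and out of the reader's light path. Some dye quenching or bleaching may contribute. Fluorescence therefore falls without the amyloid going away. The same effects help explain the different final heights, which aren't a reliable measure of how much seed a donor had.

Your replicates taking off together, flat controls and agreement with neuropathology are what count, and they all look good.

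Just make sure you score each well on whether it crosses your threshold before a fixed cutoff time, or on its maximum fluorescence, so that a late dip can't turn a weak positive into a negative. If you don't already have a rule, a common one is to call two or more of four wells positive and repeat any donor with just one. I'd keep the full 48 hours, since donors with sparse pathology may come up later, and otherwise carry on as you are.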